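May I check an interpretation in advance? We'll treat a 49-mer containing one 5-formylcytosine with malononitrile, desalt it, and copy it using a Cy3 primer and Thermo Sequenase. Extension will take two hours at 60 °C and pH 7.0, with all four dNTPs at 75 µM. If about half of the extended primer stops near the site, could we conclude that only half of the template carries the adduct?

You'd be inferring two kinds of template from two kinds of product. But identical molecules can have different fates when rival substrates react at one site and only one of them hinders the following step.

That happens here. Despite the adduct's T-like reading, Thermo Sequenase at pH 7.0 gives some strands A and others G, and the pause follows A. Fully labelled template can thus yield both short and complete products, and you might discard a perfectly good batch.

Measure labelling by mass spectrometry of the template. For the extension, run the same batch with dATP reduced to 37.5 µM and dGTP increased to 150 µM, leaving the rest alone. More strands will receive G, so the stalled share should fall although the adduct content is exactly the same.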